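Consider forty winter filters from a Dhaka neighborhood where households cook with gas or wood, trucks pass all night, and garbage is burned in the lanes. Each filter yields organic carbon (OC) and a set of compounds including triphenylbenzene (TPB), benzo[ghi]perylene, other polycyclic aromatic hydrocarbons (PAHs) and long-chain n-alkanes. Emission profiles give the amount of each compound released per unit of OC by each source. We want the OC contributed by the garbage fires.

1. Emissions add together on the filter. For a stable marker i, C_i = Σ_j F_ij S_j, where F_ij is source j's marker-to-OC ratio and S_j is its OC.

2. Measurements and profiles are uncertain, so chemical mass balance minimizes Σ_i w_i(C_i − Σ_j F_ij S_j)², where w_i is the inverse effective variance. TPB supplies just one term.

3. Delete gas from an otherwise good fit. Each marker now has a shortfall of F_i,gas S_gas. For PAHs this can be substantial, because gas can emit large amounts per unit of OC.

4. To fill one shortfall alone, garbage, labeled g, would need extra OC of S_gas × F_i,gas/F_ig. A large ratio turns a small omission into a large addition.

5. Now let all markers count. Holding the weights and other sources fixed, set the derivative with respect to garbage OC to zero:

   ΔS_g = S_gas × (Σ_i w_i F_ig F_i,gas)/(Σ_i w_i F_ig²).

   Gas contributes essentially no TPB, so TPB enters only the denominator. It damps the shift without eliminating it. In the full fit, other sources also move, coupled through shared PAHs and alkanes.

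6. The reassigned PAHs are still largely explained, so R² and χ² may barely change. Since more OC can be added than was removed, unapportioned OC, which is measured OC minus Σ_j S_j, can fall without any gain in accuracy.

7. Gas therefore belongs in this neighborhood's base run despite having no unique tracer. Leaving out a percent or two of OC can enlarge garbage by about half.

8. That magnitude depends on the profiles and has little validation, so measure it. Remove only gas, compare every source, and look for overpredicted TPB. Inspect the modified pseudo-inverse normalized matrix to see which markers control garbage. Then vary garbage and biomass profiles separately and report the base result with its range.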